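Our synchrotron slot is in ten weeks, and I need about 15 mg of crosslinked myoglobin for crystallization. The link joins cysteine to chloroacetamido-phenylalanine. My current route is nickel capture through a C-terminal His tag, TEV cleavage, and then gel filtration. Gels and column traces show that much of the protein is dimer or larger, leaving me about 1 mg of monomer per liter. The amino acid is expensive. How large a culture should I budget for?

Your present yield implies 15 liters before any margin, but run a small pilot before buying that much amino acid. The missing monomer may be a cost of the tag and nickel route, which can leave this kind of protein oligomerized even when the staple is well placed. TEV treatment may simply arrive after the chains have joined.

End the gene with TAA immediately after the myoglobin coding region. Prepare lysate in pH 6.0 buffer containing 20 mM potassium phosphate and 10 mM NaCl, and elute it from SP Sepharose with salt rising to 500 mM. Reject fractions containing truncated chains. After concentrating, allow a night near pH 8.5 for closure, because gel filtration will not reliably separate open from stapled monomer. Finish on Superdex 75 in 50 mM potassium phosphate, pH 7.0, and verify the 36 Da loss.

Then calculate liters needed as 15 mg divided by the pilot's stapled monomer yield in mg per liter, and add a margin. The benefit is only qualitatively established and some dimer can remain, so budget from your own measurement.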